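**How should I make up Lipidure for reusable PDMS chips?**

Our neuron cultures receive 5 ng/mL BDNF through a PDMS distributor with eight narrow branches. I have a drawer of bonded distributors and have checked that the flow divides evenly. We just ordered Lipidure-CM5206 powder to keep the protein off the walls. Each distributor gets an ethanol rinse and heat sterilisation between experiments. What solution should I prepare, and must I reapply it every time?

**Best answer**

Most people reach for straight ethanol, because it dissolves the powder and hardly swells PDMS. Unfortunately, that can buy you little or no reduction in binding. Swelling appears to be what fixes the polymer in place, with chains slipping into the expanded surface and staying there afterwards.

Make it 0.5 wt% in one part ethanol to nine parts chloroform by volume. A small batch is 0.5 mL plus 4.5 mL with about 36 mg powder. Use a fume hood and only glass or PTFE. Fill and empty the branches, practising with a short contact on a distributor you can afford to warp. Dry until it regains its dimensions and stops getting lighter, so that chloroform never reaches your neurons. Then sterilise and wash with buffer.

You should get several cleaning cycles without recoating. That rests on sparse albumin data, though. Perfuse 0.2 mg/mL FITC-BSA for three hours, rinse, and confirm that the walls are dimmer than bare and ethanol-coated controls. Recheck after cleaning, and measure how much of your BDNF emerges.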